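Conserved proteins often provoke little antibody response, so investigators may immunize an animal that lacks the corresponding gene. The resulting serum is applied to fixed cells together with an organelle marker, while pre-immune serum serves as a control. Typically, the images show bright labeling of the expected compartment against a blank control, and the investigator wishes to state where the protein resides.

Before interpreting such images, blot the same cell type, from the same species, for the target and every paralog. Include purified standards and a target-rich tissue. Self-tolerance does not ensure specificity, because a knockout animal can make antibodies against paralogs it retains. Where the target is scarce, even weak recognition of an abundant paralog in that compartment can produce the whole pattern. How often this happens is uncertain, so test each serum on matched target-null cells, and assign a location only to signal that disappears.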